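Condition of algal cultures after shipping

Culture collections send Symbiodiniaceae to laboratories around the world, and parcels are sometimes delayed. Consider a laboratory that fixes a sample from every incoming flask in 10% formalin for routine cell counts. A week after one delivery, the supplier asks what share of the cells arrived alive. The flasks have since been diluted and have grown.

The arrival samples can still answer this. Symbiodiniaceae reportedly retain their response to trypan blue after 10% formalin, so cells fixed alive stay golden-brown and earlier casualties turn blue. Inspection alone would miss dead cells that look whole. Mix three parts sample with two parts 0.4% dye, wait five minutes, count, and calculate brown/(brown + blue). Because supporting evidence is scant, first confirm that healthy and heat-killed cells, fixed and stored likewise, give the expected colors and that known mixtures read correctly. Dye exclusion does not demonstrate the ability to divide.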